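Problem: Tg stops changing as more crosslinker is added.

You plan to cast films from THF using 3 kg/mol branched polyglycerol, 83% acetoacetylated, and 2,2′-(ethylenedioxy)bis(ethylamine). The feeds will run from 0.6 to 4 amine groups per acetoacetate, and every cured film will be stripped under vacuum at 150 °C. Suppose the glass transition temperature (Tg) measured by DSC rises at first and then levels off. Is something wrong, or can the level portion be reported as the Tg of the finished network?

Nothing is wrong. Once there is enough of this diamine to link the available acetoacetates, adding more makes little difference to the stripped film, and Tg levels off.

The time to distrust a generous feed is when the crosslinker is 1,3-diaminopropane. In these polyglycerol networks, that diamine gives its highest Tg near stoichiometry and a lower one at 2.4 or more amine groups per acetoacetate. The loss survives stripping, even though the retained nitrogen looks stoichiometric.

Your crosslinker is the longer 2,2′-(ethylenedioxy)bis(ethylamine). With this polymer and this casting method, it gives a true plateau, without the extra infrared bands that accompany the fall. The high feeds in your series are therefore as usable as the moderate ones.

Cure and strip the films as planned, and take each Tg from the second DSC heating at 10 °C/min. Plot the values against feed, keep all the points, and report the plateau as the Tg of the finished network.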